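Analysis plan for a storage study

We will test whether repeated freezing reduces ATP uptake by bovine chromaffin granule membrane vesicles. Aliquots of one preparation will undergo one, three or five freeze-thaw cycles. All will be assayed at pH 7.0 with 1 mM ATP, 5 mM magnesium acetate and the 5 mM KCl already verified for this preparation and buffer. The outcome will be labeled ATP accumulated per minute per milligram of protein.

All groups will be compared at the one chloride concentration. Retuning is needed when ATP varies substantially at fixed magnesium, which moves the chloride optimum. Our aliquots share the same ATP, magnesium and buffer, so that shift cannot enter the comparison. We will subtract each aliquot's matched blank containing 1 µM concanamycin B, average its technical replicates, and treat separately frozen aliquots as the units of analysis. We will report uptake relative to the single-cycle group, with confidence intervals, using 5 mM KCl throughout.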